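A hundredfold excess of a drug can fail to stop its light-activated analogue from labelling a real binding site. The analogue may bind more tightly, or both molecules may fit together. Researchers who accept only sites protected by the drug can therefore publish incomplete maps.

Modellers meet something similar with FTMap, which scores pockets by counting clusters of simulated probes. A threshold suited to soluble proteins rejects many real pockets in membrane receptors, probably because probes are drawn elsewhere or split among adjacent spots. In each field, a familiar sign of a positive has hardened into a requirement that some positives cannot meet.

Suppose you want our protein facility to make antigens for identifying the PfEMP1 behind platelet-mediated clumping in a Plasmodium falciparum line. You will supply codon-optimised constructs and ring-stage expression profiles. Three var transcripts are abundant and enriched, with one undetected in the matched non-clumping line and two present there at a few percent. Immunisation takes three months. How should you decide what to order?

Zero expression in the control is your equivalent of drug protection or a passing score. Requiring it would remove two candidates untested. If either mediates clumping, you would spend three months on the wrong antigen and might conclude that PfEMP1 is uninvolved.

In the related trait of rosetting, a variant can be unique to the adhesive line, and stain almost all mature infected cells, yet be a passenger. It is probably displayed alongside the true adhesin, which the control may transcribe weakly. Evidence is limited to very few lines, so for clumping this is a possibility to check.

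Order candidate binding domains from all three variants in one batch, without assuming that the domain used in rosetting also binds platelets. Compare their platelet binding, immunise in parallel, and titrate each IgG in your clumping assay beside irrelevant IgG. Make the assignment only when binding and inhibition support the surface staining.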